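Dear Mara,

Collagenase chops collagen IV into pieces that routine mass spectrometry searches overlook. Yet in tissue sheets dissolved with that enzyme and then trypsin, collagen IV remains among the strongest signals, probably because its resistant ends supply easily detected peptides. Wrecking most of something can spare the part we measure. Now to your question.

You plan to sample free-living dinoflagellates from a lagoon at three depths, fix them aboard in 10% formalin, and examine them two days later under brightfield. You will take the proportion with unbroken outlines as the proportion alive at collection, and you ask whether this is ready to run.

Not quite. You are settling for a proxy after a harsh treatment, although such treatments often leave the direct signal readable. Formalin is your collagenase, and a difference in dye uptake might be your resistant end. Outlines alone will probably inflate the living fraction, since dead cells can look whole.

Coral symbionts, which are also dinoflagellates, reportedly still exclude trypan blue if they were alive when fixed in 10% formalin, while those already dead turn blue. Nobody knows why, so for your species this is only a suspicion. Fix healthy cells, heat-killed cells and a known mixture, and store them for two days. Stain for five minutes in 0.16% trypan blue. If healthy cells stay unstained, killed cells turn blue and the mixture returns its proportions, score the lagoon samples by dye. Otherwise report intactness, under that name.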